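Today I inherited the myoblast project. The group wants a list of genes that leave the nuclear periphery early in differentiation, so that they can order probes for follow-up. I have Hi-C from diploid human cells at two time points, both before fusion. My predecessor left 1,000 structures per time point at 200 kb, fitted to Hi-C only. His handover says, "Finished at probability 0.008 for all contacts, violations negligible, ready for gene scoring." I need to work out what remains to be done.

The detail that catches my eye is 0.008 for all contacts. Between chromosomes, that excludes an enormous number of weak contacts whose joint effect sets nuclear position. Negligible violations tell me nothing about those. If I subtract these two sets of positions, I could mistake placement errors for gene movement, and I can't assume the errors cancel.

My main job is therefore to rebuild both populations with an interchromosomal cutoff of about 0.002, handling the intrachromosomal one separately. By S × p, he kept contacts present in at least eight structures, whereas I need those present in as few as two. Being near the sampling limit doesn't make them dispensable.

I'll feed in the strongest contacts first and descend through 0.008 and 0.004 to 0.002. Each stage gets alternating rounds of assigning contacts and optimizing coordinates until it converges. I'll save the late stages and repeat from fresh starts. If radial profiles or A/B segregation differ more between stages than between starts, I must report them as still sensitive to the cutoff.

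Next I need evidence from outside the fit, such as imaging, TSA-seq or lamin DamID. I'll also inspect each library's interchromosomal yield. If either is poor, I'll seek DamID and FISH restraints, keeping some measurements aside for checking. Cultured myoblasts can have flat nuclei, which is another reason to ask for DamID.

I shouldn't treat 0.002 as universal. Its basis is narrow, resting on simulated fibroblast contacts without ligation noise, and lower values might do better. Should I change the program, resolution or number of structures, I'll designate one population as truth, generate its contact map and reconstruct it at several cutoffs, three times each, to find one that returns the true profiles.

Only then will I score genes, listing those whose inward shift clearly exceeds the variation among runs.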